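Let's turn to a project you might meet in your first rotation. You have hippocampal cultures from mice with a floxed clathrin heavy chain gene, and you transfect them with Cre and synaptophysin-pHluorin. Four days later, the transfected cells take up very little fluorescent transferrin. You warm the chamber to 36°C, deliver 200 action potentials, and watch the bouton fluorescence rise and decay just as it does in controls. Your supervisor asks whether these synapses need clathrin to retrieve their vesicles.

It is tempting to say no, since the positive control worked. But the two processes need different amounts of clathrin. With about a quarter left, transferrin uptake is largely gone while retrieval is nearly normal. With about an eighth left, expect retrieval to slow severalfold, even in your warm chamber.

So find out how much remains. Stain for clathrin, subtract background, and divide the signal in transfected somata by that in untransfected neighbors. Once loss nears 70%, sample daily until it reaches 90% or more. At each point, measure transferrin uptake and retrieval. Normalize the pHluorin trace as (F − baseline)/(peak − baseline) and take its initial decay slope.

Now plot both processes against residual clathrin. If retrieval falls, confirm that wild-type clathrin rescues it and that external acid quenches the lingering signal. If it never falls, you may say only that it tolerates the depletion you reached.

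Laboratories have had mixed results here, so treat my fractions as a guide and let your own curve locate the threshold.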